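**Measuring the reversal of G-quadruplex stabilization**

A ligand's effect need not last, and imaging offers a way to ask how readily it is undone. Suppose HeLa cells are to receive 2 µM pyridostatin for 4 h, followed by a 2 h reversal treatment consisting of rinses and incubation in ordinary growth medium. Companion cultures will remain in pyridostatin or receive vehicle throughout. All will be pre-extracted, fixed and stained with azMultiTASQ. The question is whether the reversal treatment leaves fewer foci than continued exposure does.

The right comparison depends on whether the reversal treatment brings a baseline of its own. This happens when the destabilizer PhpC is used to oppose a stabilizer. In pre-extracted, fixed HeLa cells stained with azMultiTASQ, PhpC alone raises cytoplasmic foci roughly four- to fivefold. Cells given both compounds must then be judged against cells given only PhpC.

In the present design, reversal uses ordinary medium. No cell encounters a destabilizer, so that source of extra foci is absent, however it operates. The vehicle culture is the baseline for both treated groups, and the usual direct comparison is correct.

1. Seed the three groups at equal density from the same culture.
2. Give two groups 2 µM pyridostatin for 4 h, and give the third the same amount of vehicle.
3. Rinse the cultures with warm medium. Place the reversal group in drug-free medium, return the continued-exposure group to pyridostatin, and return the control to vehicle. Incubate for 2 h.
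4. Pre-extract, fix and stain all the coverslips together, and image them with the same settings.
5. Count nuclear and cytoplasmic foci separately at fixed thresholds. For each compartment, obtain the mean per cell for vehicle (V), continued exposure (E) and washout (W).
6. Calculate E − W, the number of foci per cell by which washout lowers the count. Where pyridostatin raises the count above vehicle, express this as a percentage of the drug's effect: 100 × (E − W)/(E − V).
7. Summarize these values across independent cultures, treating each culture as one replicate.

A value near 100% means that washed cells are back at the vehicle level. A value near zero means that they retain as many foci as cells kept in the drug. Proceed with the three planned groups, compare washout directly with continued exposure, and report the difference and its confidence interval for each compartment.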